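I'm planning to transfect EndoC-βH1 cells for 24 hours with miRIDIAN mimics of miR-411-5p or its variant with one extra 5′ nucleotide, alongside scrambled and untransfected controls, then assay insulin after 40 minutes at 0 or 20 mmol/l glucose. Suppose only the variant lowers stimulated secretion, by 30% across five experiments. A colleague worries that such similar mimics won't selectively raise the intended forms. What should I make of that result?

Your colleague's worry would carry more weight with an expressed precursor, where Drosha and Dicer can generate mixed ends. These mimics are synthetic mature duplexes, designed to favour loading of the intended strand, so synthesis sets the 5′ end. Argonaute anchors that end, and one extra nucleotide shifts the seed, giving a different set of targets. Substantial conversion between the forms is unlikely, and it would make their effects more alike, whereas you see a difference. Ordinary qPCR may detect both forms with either assay, but that would reflect cross-reactivity. Small RNA sequencing could distinguish them if needed.

The more relevant limit is dose. Mimics usually far exceed native levels, so they show what a sequence can do when abundant. General transfection stress is an unlikely explanation, since both the scrambled control and the nearly identical canonical mimic leave secretion intact.

I would take the result as good evidence that raising the 5′-extended variant lowers glucose-stimulated secretion by about 30%, while the canonical form has no detectable effect under these conditions, most plausibly because of the shifted seed. Report basal secretion and insulin content alongside it to distinguish impaired release from smaller stores. Whether the native variant normally restrains secretion is a separate question.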